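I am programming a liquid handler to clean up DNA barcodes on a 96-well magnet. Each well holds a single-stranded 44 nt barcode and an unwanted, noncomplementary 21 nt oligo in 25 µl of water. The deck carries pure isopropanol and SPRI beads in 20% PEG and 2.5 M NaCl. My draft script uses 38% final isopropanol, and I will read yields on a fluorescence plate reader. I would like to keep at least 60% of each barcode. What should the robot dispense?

Each well's signal will come from the strands that bound before the robot removed the liquid. In plates, as in tubes, that fraction depends steeply on strand length and alcohol concentration. At 7.5% PEG, your 38% setting would send nearly nine-tenths of the barcode to waste.

Change it to 48%. Expect about three-quarters of a 44-mer to bind there, with only a few percent of the 21-mer.

Have the script calculate total volume as sample volume divided by (0.625 minus the isopropanol fraction). For 25 µl and 0.48, this is 172.4 µl. Dispense 37.5% of that as beads, or 64.7 µl, and 48% as isopropanol, or 82.8 µl. Calibrate the isopropanol dispensing and keep its reservoir covered, since a shortfall of a few percentage points could put you below your target.

These expectations may shift with your beads and equipment. Before a full run, process each oligo alone at 45%, 48% and 51%, recalculating both additions each time. Compare eluted amounts with input, then examine a mixed well by electrophoresis, because total fluorescence cannot distinguish the strands.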